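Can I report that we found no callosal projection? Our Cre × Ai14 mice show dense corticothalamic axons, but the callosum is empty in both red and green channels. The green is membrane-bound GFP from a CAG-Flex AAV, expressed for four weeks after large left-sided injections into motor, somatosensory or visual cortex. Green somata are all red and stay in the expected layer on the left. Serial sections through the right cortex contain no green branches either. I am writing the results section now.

Yes, report the negative result, along with the areas and injection sizes you tested. You could write, "No virally labeled axons were detected in the corpus callosum or contralateral cortex after large unilateral injections into motor, somatosensory or visual cortex." Put the volumes, expression time, section spacing and number of animals per area in the methods, and show an injection site beside the corresponding field on the right.

An empty tract is misleading chiefly when the only label comes from a reporter cross. That relatively weak signal can show a massive pathway while losing fine fibers, and its presence on both sides makes incoming branches indistinguishable from local ones.

Your green channel comes from a strongly expressed membrane label confined to cells in one hemisphere, so those concerns do not apply. You have also searched the destination, where branches would stand out against an unlabeled background. There is no need to repeat the tracing for this statement. An independent method such as single-axon reconstruction would be useful if you later wanted to make a stronger claim of absence.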